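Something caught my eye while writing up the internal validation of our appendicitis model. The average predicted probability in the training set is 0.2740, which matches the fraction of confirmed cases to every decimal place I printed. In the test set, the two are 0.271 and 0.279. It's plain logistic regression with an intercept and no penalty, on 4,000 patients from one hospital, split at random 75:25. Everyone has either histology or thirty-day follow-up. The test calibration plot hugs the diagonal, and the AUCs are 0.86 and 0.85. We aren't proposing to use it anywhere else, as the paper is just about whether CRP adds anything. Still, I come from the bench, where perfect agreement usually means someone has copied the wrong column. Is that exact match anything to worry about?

No, the exact match is expected. Unpenalised logistic regression with an intercept always gives a mean predicted probability equal to the observed proportion in the data it was fitted to. At the maximum likelihood solution, the intercept forces the residuals to sum to zero, so the two agree to the precision of the fitting routine. It would happen even with useless predictors, so it isn't evidence of good calibration either.

The test set is the informative comparison, and yours looks fine. With 1,000 patients, the standard error of the observed proportion is about 0.014, so a gap of 0.008 is comfortably within sampling noise. The calibration plot and the small drop in AUC both suggest little overfitting.

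For the write-up, report the test calibration plot, intercept and slope, and leave the training match out of the performance claims. To show whether CRP adds anything, compare the models with and without it using a likelihood ratio test, and give the change in test AUC with its confidence interval. The likelihood ratio test is the better primary analysis, because AUC can barely move even when a predictor carries real information.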